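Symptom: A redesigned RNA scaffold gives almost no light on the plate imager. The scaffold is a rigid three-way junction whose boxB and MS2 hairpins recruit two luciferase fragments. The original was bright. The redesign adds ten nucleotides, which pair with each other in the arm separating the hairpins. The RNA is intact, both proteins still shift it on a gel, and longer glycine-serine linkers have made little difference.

Likely cause: The insertion has turned the fragments away from each other. Ten nucleotides can look like a full helical turn, but they make only five base pairs, or about half a turn. Flexible protein linkers cannot be relied on to overcome that.

Remedy: Try a longer insertion, as follows.

1. Fold the whole scaffold, check for misfolding, and count the pairs gained over the bright original.
2. Multiply that count by 33 degrees for rotation and 0.28 nm for extension. Five pairs give 165 degrees and 1.4 nm.
3. Aim near a full turn, at roughly 18 to 22 added nucleotides. Expect only partial recovery, because the fragments are farther apart.
4. Screen additions from 0 to 24 nucleotides in steps of two at matched RNA amounts, dividing by wells without RNA.
5. Try both hairpin orders before doing more work on linkers.

The evidence for this explanation comes from one family of four-way junctions, so use the screen to check it in yours. Light that returns at greater length cannot be explained by distance alone.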